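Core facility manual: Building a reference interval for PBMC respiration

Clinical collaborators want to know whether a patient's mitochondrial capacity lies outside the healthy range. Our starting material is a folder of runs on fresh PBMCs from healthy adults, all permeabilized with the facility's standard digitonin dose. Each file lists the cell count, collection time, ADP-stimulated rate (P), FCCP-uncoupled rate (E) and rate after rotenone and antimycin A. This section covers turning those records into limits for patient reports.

Establish that the digitonin dose was sound before computing any percentiles. An interval built on overdosed cells will sit too low and can make an impaired patient look normal.

1. Subtract the rotenone and antimycin A rate from P and E, then calculate E/P. Healthy PBMCs with saturating complex I and II substrates should give about 1. Flag E/P or P/E below 0.8.
2. Find out how the standard dose was chosen. Titration to maximal flux with rotenone, succinate and ADP is biphasic in PBMCs and selects too much detergent, leaving E beneath P.
3. Inspect low ratios for FCCP overshoot or oligomycin above 50 nM, because either can imitate an overdose.
4. Calibrate on new healthy samples at 5 million cells/mL or more in 2 mL, since dilute suspensions can read low. Use the same delay as for patients, under 24 hours, because storage heightens digitonin sensitivity.
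5. Run 2, 3, 4, 5 and 6 µg/million cells in individual chambers, so that each dose faces the entire assay. Incubate with digitonin, pyruvate and malate for about 15 minutes. Add ADP, glutamate and succinate for P, titrate FCCP for E, then inhibit and correct as in step 1.
6. Adopt the dose giving the closest agreement with both rates high. This choice matters most. Underdosing understates P because ADP cannot reach all mitochondria. Overdosing erodes E and then P too, so agreement between two diminished rates does not count.
7. Repeat with several donors and each new lot, because the dosing guidance has not been widely validated.
8. Calculate the interval from runs at the validated dose, documenting exclusions. If the old dose was excessive, collect new data, since removing flagged files leaves behind runs in which both rates were depressed.
9. Retest outlying patients at slightly higher and lower doses, without tuning their ratio to 1. Some diseases really do limit phosphorylation.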